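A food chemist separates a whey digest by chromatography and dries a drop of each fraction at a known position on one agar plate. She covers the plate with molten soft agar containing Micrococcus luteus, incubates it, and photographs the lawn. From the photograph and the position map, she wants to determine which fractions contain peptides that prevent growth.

Clearing marks where peptide ends up. That location equals its starting point, plus movement during pouring, plus diffusion. Reading the map directly assumes the middle term is zero. However, poorly penetrating peptide can remain exposed to the flowing agar, so little diffusion can accompany long streaks and detached patches. With that movement unknown, location cannot identify the fraction.

It follows that she should eliminate the flow. She should let the seeded layer solidify, then apply about 5 µl of each fraction, with a solvent control. Since transport remains an interpretation, she can check it by pouring over single fractions from different directions.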